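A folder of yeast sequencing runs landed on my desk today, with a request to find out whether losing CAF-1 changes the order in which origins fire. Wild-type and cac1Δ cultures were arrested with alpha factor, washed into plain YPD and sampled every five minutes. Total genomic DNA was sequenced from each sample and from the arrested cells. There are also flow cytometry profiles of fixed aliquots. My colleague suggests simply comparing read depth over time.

A synchronized cac1Δ culture makes me ask what the cells were exposed to during S phase. EdU at 50 μM, which wild type handles well, can set off the checkpoint in this mutant and hold back replication. Had these cultures received it, a timing difference might reflect the label. That is why time courses of nascent chromatin in this pair call for a heavy-to-light isotope shift and CsCl separation.

These cells, though, went into plain YPD. Replication is being read from copy number, and the cytometry stain was applied after fixation. No analogue entered a living cell, so there is no labelling stress to design around. My colleague's analysis is appropriate.

I will bin the reads, correct for library size and divide each sample by its own strain's G1 coverage. Then I will scale by the mean DNA content from cytometry, estimate when each origin region is half replicated, and compare the rankings. I expect broadly normal overall timing in the mutant, and will check synchrony and reproducibility before believing any local shift.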